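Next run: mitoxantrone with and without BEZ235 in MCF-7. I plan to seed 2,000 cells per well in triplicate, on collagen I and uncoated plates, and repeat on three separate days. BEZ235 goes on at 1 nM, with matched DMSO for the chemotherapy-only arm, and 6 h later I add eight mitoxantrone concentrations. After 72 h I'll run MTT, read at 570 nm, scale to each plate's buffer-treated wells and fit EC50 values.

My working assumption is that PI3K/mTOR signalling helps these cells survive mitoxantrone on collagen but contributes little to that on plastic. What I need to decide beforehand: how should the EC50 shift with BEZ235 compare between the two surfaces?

MTT reports the metabolic activity of surviving cells, so removing a survival signal should move the mitoxantrone curve left. BEZ235 alone could lower the signal too, but probably only slightly at 1 nM, and fitting each curve's upper plateau freely keeps a proportional drop from changing its EC50.

If my assumption holds, EC50 should fall more on collagen, towards the plastic value, and move little on plastic. For each day and surface, I'll divide EC50 with DMSO by EC50 with BEZ235, then compare the log ratios between surfaces, paired by day. The prediction is a ratio above 1 on collagen, possibly modest at this low dose, and near 1 on plastic.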